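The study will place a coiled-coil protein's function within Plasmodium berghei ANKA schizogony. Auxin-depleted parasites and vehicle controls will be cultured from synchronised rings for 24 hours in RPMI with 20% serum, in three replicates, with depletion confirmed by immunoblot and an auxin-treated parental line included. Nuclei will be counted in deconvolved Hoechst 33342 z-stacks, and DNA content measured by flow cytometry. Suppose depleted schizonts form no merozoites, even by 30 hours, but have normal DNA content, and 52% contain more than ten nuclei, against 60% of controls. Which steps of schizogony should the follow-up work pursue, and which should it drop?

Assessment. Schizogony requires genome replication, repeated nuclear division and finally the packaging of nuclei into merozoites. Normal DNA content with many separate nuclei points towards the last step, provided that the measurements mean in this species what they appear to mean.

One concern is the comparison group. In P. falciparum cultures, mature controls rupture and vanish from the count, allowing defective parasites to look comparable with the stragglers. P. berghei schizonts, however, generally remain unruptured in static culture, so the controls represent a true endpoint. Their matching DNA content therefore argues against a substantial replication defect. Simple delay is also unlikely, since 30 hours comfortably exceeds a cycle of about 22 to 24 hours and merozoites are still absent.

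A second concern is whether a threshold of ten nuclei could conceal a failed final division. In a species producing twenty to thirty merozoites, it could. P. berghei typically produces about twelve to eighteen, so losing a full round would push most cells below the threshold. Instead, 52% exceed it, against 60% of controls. That would be reassuring if each counted object were a nucleus, but is it? Hoechst stains DNA, and Plasmodium segregates its chromosomes inside an intact envelope. A nucleus that had separated two genomes and then failed to divide could show two spots, however well the stack was deconvolved. Spots and nuclei should agree in segmented controls, but they need not in arrested cells. Total DNA would be normal either way, so a failed final division could produce every stated result.

Follow-up should pursue both the final nuclear division and segmentation. It can drop DNA replication, along with egress and invasion, which lie downstream of the block. The existing counts should be reported as Hoechst foci and compared with nuclear bodies on Giemsa smears from the same depleted and control cultures. Many foci but few bodies, in depleted cells only, would suggest segregation without division. Since Giemsa can merge crowded nuclei, the envelope should be imaged before that division is declared either failed or complete.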